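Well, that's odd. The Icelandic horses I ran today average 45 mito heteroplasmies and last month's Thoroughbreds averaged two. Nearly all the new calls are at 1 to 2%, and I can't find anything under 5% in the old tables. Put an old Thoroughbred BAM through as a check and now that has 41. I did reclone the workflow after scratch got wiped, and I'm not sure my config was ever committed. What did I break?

You almost certainly lost a 5% minimum allele fraction setting, and the fresh clone defaults to about 1%. The old BAM jumping to 41 clears the horses and today's sequencing.

1. Filter that rerun at 5% and compare it with the old table. The same sites should remain.
2. If they do, set the threshold to 0.05, rerun both breeds and commit the config.
3. If extras remain, check old VCF headers or logs for the workflow version, quality filters and masks. Failing that, rerun everything with one pinned configuration.

The calls at 1 to 2% are probably mostly nuclear mitochondrial copies or noise, especially those shared across horses, so don't count them without validation.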